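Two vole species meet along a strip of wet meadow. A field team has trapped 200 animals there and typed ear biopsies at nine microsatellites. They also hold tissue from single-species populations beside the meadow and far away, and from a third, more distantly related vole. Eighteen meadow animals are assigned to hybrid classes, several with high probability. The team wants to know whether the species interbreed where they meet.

Announcing 9% hybrids could create a hybrid zone between species that never cross. The reason lies in how the alleles arise.

Microsatellites mutate repeatedly among a limited set of lengths, so separate species acquire matching alleles. With nine loci, some pure voles happen to carry several lengths commoner in the other species. NewHybrids reads this as mixed ancestry. The resemblance is in the genotypes themselves, so convergence and high probabilities cannot exclude it.

If each pure vole is miscalled with probability f, then N pure voles yield about N × f false hybrids. A rate near a tenth is possible, giving twenty here. Evidence for that rate is narrow, and it depends on loci and cutoff, so f must be estimated locally.

1. Genotype the near and distant pure populations as references.
2. Simulate parentals, F1s, F2s and backcrosses from them, and analyze these with the original settings. The fraction of parentals called hybrids is f. Eighteen calls establish nothing if they fall within the uncertainty of 200 × f.
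3. Because errors depend on the model, compare individuals with Structure at K = 2. It can overlook true hybrids, so calls unique to NewHybrids stay unresolved.
4. Because ancestry cannot depend on which other voles are analyzed, rerun on subsets and with and without references. Distrust changing calls.
5. Because chance matches average out over many loci, type suspects and references at thousands of SNPs. Recent hybrids should show mixed ancestry and lie between the species on the principal component separating them.
6. Because exchange may be ancient, calculate D = (ABBA − BABA)/(ABBA + BABA), ordering distant species A, meadow A, meadow B and the outgroup. Test it by block jackknife. Ongoing local flow predicts positive D, while equal sharing suggests older exchange or none. Mitochondrial mismatches alone cannot show current crossing.

Meanwhile, the eighteen are putative hybrids. If SNPs reveal no admixture in the meadow, strong isolation is supported.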